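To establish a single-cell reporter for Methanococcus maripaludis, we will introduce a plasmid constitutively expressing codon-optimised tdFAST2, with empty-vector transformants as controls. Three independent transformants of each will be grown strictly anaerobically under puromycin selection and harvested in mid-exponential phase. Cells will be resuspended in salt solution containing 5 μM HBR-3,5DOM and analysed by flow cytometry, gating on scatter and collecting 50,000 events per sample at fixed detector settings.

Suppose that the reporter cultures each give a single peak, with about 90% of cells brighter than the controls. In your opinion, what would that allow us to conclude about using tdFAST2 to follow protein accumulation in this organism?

Suppose we trusted this result and were later proved wrong. What could our controls have missed?

One possibility is that constant tag production burdens the cells, so we measured unhealthy cultures. But tdFAST2 is a small soluble protein, roughly 28 kDa, and meets its dye only after harvest. Serious burden should show up as slow growth or select for a separate dark population. Three transformants reaching mid-exponential phase with single peaks make that unlikely, and comparing doubling times would settle it.

Could the brightness come from something else? F420 is poorly excited at these wavelengths, and our empty-vector cells share both the autofluorescence and the dye exposure. Scatter gating could lose some of these small cells, but it couldn't plausibly create a reporter-specific shift.

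We can therefore conclude that tdFAST2 is expressed, folds and binds its fluorogen in anaerobically grown M. maripaludis, giving a usable single-cell readout of accumulated reporter across essentially the whole population. The remaining 10% are most likely the dim tail of one distribution overlapping the controls, rather than non-expressing cells. We can proceed to fusions and time courses, checking sensitivity and linearity for each target, since this experiment tests one expression level at one growth stage.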